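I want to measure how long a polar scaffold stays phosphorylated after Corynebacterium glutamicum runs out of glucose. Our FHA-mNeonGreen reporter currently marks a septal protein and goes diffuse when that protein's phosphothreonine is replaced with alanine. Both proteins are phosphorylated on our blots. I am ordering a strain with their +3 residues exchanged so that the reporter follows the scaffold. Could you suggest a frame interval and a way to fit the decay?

First establish whose decay you would measure. The reporter may stay on the septal protein, which could offer contacts beyond the motif or most of the accessible phosphothreonine. Confirm that both edited proteins remain phosphorylated, then change each threonine to alanine separately. If the old target still recruits, model both whole complexes and mutate contacts unique to it in substrate, reporter, and both, checking phosphorylation, reporter abundance, and aggregation. Retargeting is unproven, so fit movies only once the signal requires the kinase and the scaffold's threonine. Meanwhile, follow the decay on blots and let that set your frame interval.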